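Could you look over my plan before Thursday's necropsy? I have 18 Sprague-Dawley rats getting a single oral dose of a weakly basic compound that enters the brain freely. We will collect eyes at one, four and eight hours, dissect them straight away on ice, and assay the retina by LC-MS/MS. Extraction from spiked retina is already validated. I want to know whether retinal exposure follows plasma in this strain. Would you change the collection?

I would keep your fresh dissection. The time to change it is when a drug binds melanin in a pigmented eye. The pigment epithelium and choroid can then hold a hundred times the retinal concentration, and fragments making up just 1% of the retinal sample double its apparent level. A 90-minute formalin fixation helps those layers separate.

Sprague-Dawley rats are albino, so they have no such melanin store. Your compound's free entry into brain also gives no reason to expect exclusion from the retina. A trace of neighbouring tissue at a similar concentration will hardly move your result. Fixation, meanwhile, could lower posterior tissue concentrations in albino eyes by a third to a half.

On Thursday, take plasma at each time point and enucleate promptly after euthanasia. Open each eye around the limbus, remove the lens and vitreous, and free the retina. Weigh it, freeze it, and use your validated extraction. Then compare retina-to-plasma ratios across the three times, treating each rat as one replicate, and report the findings as applying to this strain.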